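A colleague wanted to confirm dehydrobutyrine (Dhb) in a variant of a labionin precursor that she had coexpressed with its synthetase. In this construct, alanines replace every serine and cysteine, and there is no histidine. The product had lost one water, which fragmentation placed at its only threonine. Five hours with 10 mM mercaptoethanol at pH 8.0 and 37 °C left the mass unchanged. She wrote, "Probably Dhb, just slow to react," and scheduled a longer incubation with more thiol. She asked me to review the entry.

Her interpretation is sound, and so is her next step. The assumption that Dhb is sluggish can fail when the residue lies within a labionin ring, directly after the central residue. There, cyclization can speed thiol addition more than tenfold, probably by distorting the alkene, and even her gentle treatment could label most of the peptide.

Her construct cannot make that ring, because labionin requires two serines and a cysteine. She has a linear peptide, in which Dhb is a poor Michael acceptor. An unchanged mass after five mild hours is expected and does not count against the assignment. The water loss at threonine remains her best evidence, and there is no histidine that could have consumed the alkene without changing the mass.

She should proceed with the higher thiol concentration and longer incubation, alongside a sample without thiol. She should then look for a gain of 78.01 Da and use fragmentation to check that it falls on the dehydrated residue. The entry needs no correction.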